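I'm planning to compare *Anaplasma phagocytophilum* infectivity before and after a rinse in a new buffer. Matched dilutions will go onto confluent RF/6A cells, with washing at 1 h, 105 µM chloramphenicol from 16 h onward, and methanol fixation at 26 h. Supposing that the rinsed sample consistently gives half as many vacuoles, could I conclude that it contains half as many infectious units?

Best answer: Yes. A lone late reading does invite suspicion, because an early buildup may have cleared by then. In fly larvae with gut fat export blocked, for example, droplets seen at six hours have mostly disappeared after a day, possibly because uptake also fails.

For that to spoil your comparison, vacuoles would have to be lost before fixation. In untreated RF/6A cultures they are: release starts at about 18 h, seeds secondary vacuoles and leaves the 26 h count roughly fourfold low.

But release depends on bacterial protein synthesis, and your schedule stops that at 16 h. The block holds through 26 h, and the vacuoles don't fuse, so each still represents one infectious unit. Run it as written, count wells with fewer than 50 vacuoles per 40× field, and read half the count as half the titer.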